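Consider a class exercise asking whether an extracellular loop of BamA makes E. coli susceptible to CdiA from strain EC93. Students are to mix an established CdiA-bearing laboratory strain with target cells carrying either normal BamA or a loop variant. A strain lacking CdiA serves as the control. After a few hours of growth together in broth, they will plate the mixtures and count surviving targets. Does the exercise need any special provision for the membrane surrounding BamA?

Lipid choice matters when purified BamA is rebuilt into vesicles to measure CdiA self-cleavage. There, the reaction can be undetectable in E. coli polar extract although it is efficient in the synthetic phosphatidylcholine DMPC. In this exercise, however, BamA sits in living cells, and CdiA kills E. coli with their native membranes. No lipid change is needed. Run the competition as planned, count targets at the start and end, and compare each target's survival with its survival alongside the control strain that lacks CdiA.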